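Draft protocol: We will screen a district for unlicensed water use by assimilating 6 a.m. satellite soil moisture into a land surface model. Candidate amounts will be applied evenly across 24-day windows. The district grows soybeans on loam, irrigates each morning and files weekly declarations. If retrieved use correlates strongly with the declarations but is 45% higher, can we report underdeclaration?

Comments: Even application is stipulated without a test, and a false stipulation gets passed into the estimate. Plant virologists likewise undercount the genomes starting replication in a cell when they treat two unequally contributing color markers as equal.

Here, honest growers could be accused. Pulsed water can keep modeled soil wetter than evenly spread water, and the retrieval makes up the difference in volume. As 0.01 cm³/cm³ can shift totals by 20% or more, an excess of about half can arise with excellent correlation. Evidence across labs is mixed, so test this before reporting.

1. Simulate the declared volumes as morning pulses.
2. Retrieve them assuming even application, and calculate the seasonal bias.
3. Rerun the real data with the actual hours, and investigate only the excess that survives.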